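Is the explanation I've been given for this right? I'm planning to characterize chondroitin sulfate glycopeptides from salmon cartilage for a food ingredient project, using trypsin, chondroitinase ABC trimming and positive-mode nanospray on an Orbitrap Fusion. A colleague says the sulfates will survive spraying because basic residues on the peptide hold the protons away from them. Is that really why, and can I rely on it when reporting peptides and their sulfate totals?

**Best answer:** That explanation is possible, but it isn't settled, so don't use basic residues to decide which glycopeptides to trust. What is known is when the loss happens. On your type of setup, trimmed glycopeptides of 6 to 18 sugars lose limited sulfate in the source and a great deal during HCD, after the precursor has been measured.

One positive run is therefore workable, provided you don't count from the fragments. Use HCD to identify the peptide, then fit the precursor within 10 ppm to peptide + 993.2809 + 379.1115k + 79.9568s Da. Here k counts disaccharides past the hexasaccharide and s counts sulfates. A fragment at bare peptide plus 212.0086 Da indicates phosphorylated xylose, so subtract that phosphate from s.

Quote your totals as minimums until you have tested your own source. To do that, overlay the chromatograms of precursors 79.9568 Da apart. If the lighter one is small or has its own retention time, accept the counts. If not, repeat with gentler source settings. An unchanged share points to a real glycoform, so keep your counts. If the share shrinks, leave the earlier counts as minimums and run your salmon samples at the gentler settings.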